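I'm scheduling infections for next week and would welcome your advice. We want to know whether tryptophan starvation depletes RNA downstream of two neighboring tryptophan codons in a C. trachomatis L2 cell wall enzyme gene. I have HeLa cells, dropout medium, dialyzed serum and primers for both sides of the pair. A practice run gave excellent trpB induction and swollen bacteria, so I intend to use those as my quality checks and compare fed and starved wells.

Add a stronger treatment and change your quality check. Dropout medium can give persistent forms and a hundredfold rise in trpRBA yet miss the polarity that ytgCR shows under harsher starvation. Your wells could therefore pass both checks and deliver a false negative. Support for this comes from a single gene, so compare treatments directly.

Set up fed wells, dropout plus vehicle, and dropout plus 120 µM indolmycin, treating between hours 8 and 28. Indolmycin prevents tryptophan from being loaded onto tRNA and works best without competing tryptophan. Follow up with interferon-gamma titrated for your cells, always keeping an indolmycin group.

Make your acceptance criterion a decline in ytgD:ytgA from its already low fed value. Then compare your gene's downstream fraction, 2^(Ct5′ − Ct3′), between groups, provided both primer pairs are 95–105% efficient. Measure matching spans of groEL_1 and ompA for specificity, and shorten exposure if ompA shifts.

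If the ytg control drops under indolmycin and your gene holds steady, report a negative for that treatment. If neither moves, adjust the treatment before drawing conclusions.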